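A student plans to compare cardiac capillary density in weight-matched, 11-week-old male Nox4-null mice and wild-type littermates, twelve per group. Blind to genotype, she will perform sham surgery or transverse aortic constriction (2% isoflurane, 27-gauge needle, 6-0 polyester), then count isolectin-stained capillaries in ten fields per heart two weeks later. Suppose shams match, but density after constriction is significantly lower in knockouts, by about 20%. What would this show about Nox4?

Constriction against a 27-gauge needle fixes the lumen, so it imposes comparable loads only on animals with similar aortas and cardiac output. Weight-matched male littermates of the same age should meet that condition. Hand tying adds variation, but a false genotype effect would require systematically tighter bands in the knockouts, enough to lower density by a fifth. With a blinded surgeon and twelve mice per group, that is unlikely. Doppler gradients could confirm comparable loading.

Isolectin counting relies on equal endothelial staining, which the matching shams support. Counts per area also depend on myocyte size: the same capillaries spread over 25% more tissue would give 20% lower density. Greater hypertrophy could therefore contribute substantially. That would still be a real reduction in vascular supply per unit of muscle, so it affects the mechanism without undoing the finding. Myocyte area and capillaries per myocyte would separate the possibilities.

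The result would show that Nox4 helps maintain cardiac capillary density during pressure overload, while being dispensable for baseline density. It is consistent with Nox4 helping capillary growth keep pace with hypertrophy, although a global knockout and density counts alone do not identify the responsible cell type or prove a direct angiogenic action.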